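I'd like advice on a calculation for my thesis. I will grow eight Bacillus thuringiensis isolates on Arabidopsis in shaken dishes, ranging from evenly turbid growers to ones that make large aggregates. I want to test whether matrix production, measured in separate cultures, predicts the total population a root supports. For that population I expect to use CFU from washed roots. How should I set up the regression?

Your isolates differ in aggregation, so the error in your response variable may track your predictor. Aggregating B. thuringiensis can leave most of its root biofilm behind during lifting and washing. Washed counts probably understate those isolates' totals, which could flatten or even reverse your slope.

Settle that before fitting anything. Take a strong aggregator and an even grower, and image their roots in the dish and after the same gentle wash in fresh medium. Put any fallen clumps in with the wash. Disperse and plate root, wash and culture liquid, checking microscopically for surviving clumps and chains. From the wash total, subtract the culture's free CFU per microliter multiplied by the volume carried over.

If both lose a small or similar fraction, regress log washed-root CFU per millimeter on matrix production, with one mean per isolate. If the aggregator loses much more, collect washes from all eight and see whether including them reorders the isolates or shifts the slope. If so, the first thing to try is fitting the model to root plus corrected wash counts.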